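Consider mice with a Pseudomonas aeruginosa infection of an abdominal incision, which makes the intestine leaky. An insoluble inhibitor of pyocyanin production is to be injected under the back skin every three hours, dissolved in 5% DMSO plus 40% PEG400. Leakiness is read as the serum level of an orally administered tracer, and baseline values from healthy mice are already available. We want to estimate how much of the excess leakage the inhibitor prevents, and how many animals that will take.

Let infection add leakage D above baseline. In a simple model, the vehicle leaves a fraction v, and the drug removes a fraction f of the remainder.

Saline animals then show D, vehicle animals show vD, and treated animals show vD(1 − f). The contrast with saline is D(1 − v + vf), which overstates the drug's true benefit, fD. The matched contrast is vfD, which understates it.

Here v may be well below one. PEG400 at 40% arrests Pseudomonas, and this mixture can reduce organ burden, inflammation and leakage from afar. If v is one half and scatter is unchanged, you need about four times as many mice. As v approaches zero, no control can recover the effect.

Hence choose for v near one before choosing for solubility. Start with 10–20% w/v aqueous cyclodextrin, free of DMSO and PEG, and confirm that it leaves growth curves unchanged. Because animal evidence is sparse, estimate v yourself as vehicle excess divided by saline excess in infected mice dosed identically. Accept the vehicle only if (1 − v)D is small beside fD, and retain both controls.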